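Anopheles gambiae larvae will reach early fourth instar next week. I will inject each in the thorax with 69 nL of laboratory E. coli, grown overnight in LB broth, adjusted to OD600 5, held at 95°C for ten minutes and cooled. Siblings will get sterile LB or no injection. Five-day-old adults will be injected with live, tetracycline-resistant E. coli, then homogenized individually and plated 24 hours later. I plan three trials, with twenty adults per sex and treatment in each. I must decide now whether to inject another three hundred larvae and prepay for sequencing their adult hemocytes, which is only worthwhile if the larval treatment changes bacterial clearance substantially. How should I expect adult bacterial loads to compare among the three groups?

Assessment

At OD600 5, a 69 nL injection delivers a few hundred thousand bacteria, so too small an initial stimulus is unlikely. Peptidoglycan survives ten minutes at 95°C, and the larvae should mount an immune response to it.

Heating also kills the cells, however, which changes how long that stimulus lasts. Live bacteria can multiply, damage tissue and persist through metamorphosis, continually renewing the response. Dead cells provide a single pulse, which hemocytes engulf and enzymes degrade. The remaining larval period, pupation and five adult days put roughly eight or nine days between injection and challenge. Antimicrobial peptide induction generally subsides within days, and tissues are extensively remodelled in between. Better adult clearance would therefore need a lasting change, such as increased hemocyte numbers, maintained without infection. Killed bacteria can prime some insects, so this is possible, but a large effect cannot be assumed.

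Sterile LB is not entirely inert either, since the needle wounds the larva and the broth contains yeast extract. That stimulus should be weaker and at least as brief, leaving these adults close to their uninjected siblings. Any lasting wound effect would be shared by both injected groups and would not show a response to bacteria.

Sixty adults per sex and treatment should reveal a severalfold difference, so sample size is not the main obstacle. Individual loads vary widely and challenge doses drift between trials, though, so a small gap in one trial would be weak evidence of altered clearance.

The best forecast is that adult loads will be broadly similar in all three groups, with at most a modest reduction after heat-killed E. coli. Confidence is moderate, but the risk of sequencing hemocytes with no substantial clearance difference to explain is too high to justify paying now. Run the three plating trials, and defer the extra three hundred larvae and the prepayment until the treated group shows a large, repeatable difference from the LB controls.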